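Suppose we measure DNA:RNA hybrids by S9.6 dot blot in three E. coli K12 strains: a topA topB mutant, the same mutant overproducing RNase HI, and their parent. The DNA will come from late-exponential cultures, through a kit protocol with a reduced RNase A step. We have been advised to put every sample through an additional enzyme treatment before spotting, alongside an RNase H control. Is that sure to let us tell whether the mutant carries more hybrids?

Begin with what darkens a spot. S9.6 binds hybrids, H, and also double-stranded RNA, R, which can survive reduced RNase A. Allowing for other background, B, an untreated spot is H + R + B. In practice, R is especially large in this mutant unless RNase HI is overproduced. Without treatment, then, the rescue difference mixes a change in H with a change in R.

RNase III removes R, leaving H + B. Including RNase H leaves B. Subtraction gives:

H = signal after RNase III − signal after both enzymes.

So yes, provided the treatment is RNase III, it works. The mutant keeps real hybrid signal after digestion, and RNase HI overproduction lowers that signal. Whether the following recipe beats other versions has not been tested.

Place two 300 ng portions of each DNA in RNase III buffer with 2 U of RNase III apiece. Supplement one with 0.8 μg of RNase HI. Incubate for 3 hours at 37°C, clean up with phenol/chloroform and ethanol precipitation, and spot equal amounts on one membrane. Judge the three strains by H.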